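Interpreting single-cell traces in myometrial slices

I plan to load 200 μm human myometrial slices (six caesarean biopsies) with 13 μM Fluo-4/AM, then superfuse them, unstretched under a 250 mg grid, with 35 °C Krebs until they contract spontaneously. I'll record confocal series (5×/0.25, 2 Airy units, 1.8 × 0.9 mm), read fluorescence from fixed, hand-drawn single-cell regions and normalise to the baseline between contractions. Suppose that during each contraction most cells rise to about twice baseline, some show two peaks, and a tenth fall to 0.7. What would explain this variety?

Fluo-4 is a single-wavelength indicator, so the signal from a region depends both on calcium and on how much dye-loaded cytoplasm lies within it. Dividing by baseline corrects for uneven loading only while the same piece of cell stays in that region.

Here it is unlikely to stay. Myometrial cells are roughly 5 to 10 μm wide, and a light grid holds an unstretched slice down without stopping its bundles from shortening. Even 2% shortening over a millimetre moves a cell about 20 μm, or several cell widths. Your optical section, roughly a few tens of micrometres thick, tolerates some vertical movement but does nothing about sideways displacement. Because movement accompanies every calcium transient, its effects will repeat convincingly and will not average out.

The variety is therefore most likely a real calcium rise mixed with motion artefact. The widespread brightening fits calcium entry during contraction, although the twofold amplitude is unreliable for any one cell. A fall to 0.7 is what you would get when a bright cell slides out and dimmer tissue replaces it. Two peaks can arise when a cell brightens, leaves its region and returns during relaxation, or when a neighbour passes through. Cells may really differ, but these traces cannot establish that some lower their calcium or fire twice.

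Replay the images with the regions overlaid, and check whether the dips and second peaks coincide with displacement. Then track individual cells or use non-rigid registration, discarding cells that leave the plane, ideally with a calcium-insensitive second dye as a reference. You can also suppress contraction with a myosin light-chain kinase inhibitor such as wortmannin, which should largely preserve the calcium transients. Treat only the patterns that survive these checks as differences between cells.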